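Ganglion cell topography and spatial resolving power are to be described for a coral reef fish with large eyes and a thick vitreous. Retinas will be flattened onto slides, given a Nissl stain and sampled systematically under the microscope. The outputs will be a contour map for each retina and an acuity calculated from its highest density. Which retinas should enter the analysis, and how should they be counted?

Admission will depend on staining, judged before any counts. We will note leftover vitreous and compare the central meridian and expected peak with the periphery. In triggerfish, vitreous can cling along that meridian and mounts with remnants can be uncountable in places, so we will watch for this in our species.

Counting every mount would turn unseen cells into low densities, even where the periphery looks normal. Acuity varies with the square root of peak density, so seeing only half the peak cells costs about 30%. Faint areas will be missing data.

Our bet is that remnants keep the cells from staining, and our first try will be a spare retina, cleared more thoroughly. We would only suspect them of a broken streak, since a coarse grid or crowded cells could give the same picture. To check, we will compare extra-clean and routine partner retinas from a few fish, stained together and counted blind on the same grid.

We will admit only mounts stained evenly across streak and peak, count about 200 sites and resample the peak at half the spacing.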